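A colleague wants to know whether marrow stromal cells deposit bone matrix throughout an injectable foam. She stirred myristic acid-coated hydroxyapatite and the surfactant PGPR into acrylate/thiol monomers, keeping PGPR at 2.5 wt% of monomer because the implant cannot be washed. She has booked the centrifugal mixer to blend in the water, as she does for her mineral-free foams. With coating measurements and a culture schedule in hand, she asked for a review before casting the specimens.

Premixing everything and spinning in the water suits surfactant-only foams, but with particles it may give no stable emulsion. Early surfactant probably changes their wettability, and centrifugal mixing may fail to emulsify them. Moving this small dose to the very end can leave the pores closed, so a bare interior could be mistaken for poor bone formation when cells simply had no entrance.

She should remake the oil phase with initiator and 8.5 wt% particles, using the centrifugal mixer only to disperse them. Separately, she should dilute the PGPR with an equal mass of the recipe's thiol. The water, containing 1% w/v calcium chloride and making up about 68% of the volume, goes in as three portions. She should shake in two, add the diluted PGPR, then shake in the third and cure. That placement is the essential correction.

Results vary between laboratories, and cell infiltration has not been demonstrated. Before starting the long culture, she should look for windows between pores by electron microscopy and test cell survival on unextracted foam.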